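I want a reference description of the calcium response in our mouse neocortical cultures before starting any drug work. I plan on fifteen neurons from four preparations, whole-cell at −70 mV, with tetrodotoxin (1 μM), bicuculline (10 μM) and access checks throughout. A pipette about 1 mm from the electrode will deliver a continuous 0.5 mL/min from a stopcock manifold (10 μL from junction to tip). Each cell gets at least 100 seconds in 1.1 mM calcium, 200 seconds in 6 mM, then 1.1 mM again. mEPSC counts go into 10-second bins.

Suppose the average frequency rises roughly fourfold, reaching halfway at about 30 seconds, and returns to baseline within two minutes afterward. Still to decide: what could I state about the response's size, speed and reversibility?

My first question is whether those 30 seconds belong to the neuron or the plumbing. At 0.5 mL/min, the 10 μL dead volume clears in 1.2 seconds. A continuous stream from 1 mm away bathes the cell directly, so the whole chamber needn't exchange, and calcium crosses an unstirred layer of a few tens of micrometres in roughly a second or two. I'd estimate a few seconds altogether, within one bin. Delivery would have to be around ten times slower to explain the half-time, which is unlikely with the stream aimed at the cell.

Could the counts rise because the recording drifts or deteriorates? Access is monitored, and a fourfold increase that reverses when calcium is lowered is hard to get from drift. High calcium might shift event amplitudes slightly relative to the detection threshold, but explaining the rise that way would require missing about three quarters of baseline events and then detecting them all. I don't find that plausible.

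So I'd state that raising external calcium from 1.1 to 6 mM increases mEPSC frequency roughly fourfold with action potentials blocked, reaching half of the rise about 30 seconds after the switch and returning to baseline within two minutes of restoring 1.1 mM (fifteen neurons, four preparations). I'd note that timing has 10-second resolution and includes an estimated few seconds of delivery. The slow time course mainly reflects the neurons' response, and although it doesn't identify a mechanism, it is a sound reference for the drug work.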